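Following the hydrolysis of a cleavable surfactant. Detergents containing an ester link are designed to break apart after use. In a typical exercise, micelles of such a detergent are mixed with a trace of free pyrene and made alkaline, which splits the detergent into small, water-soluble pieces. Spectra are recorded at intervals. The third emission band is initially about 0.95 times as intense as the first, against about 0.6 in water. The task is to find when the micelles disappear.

Pyrene's band ratio can rise during degradation when the probe begins in water-like surroundings, as it does on the chain ends of certain poly(ester amide) particles. Here the starting value of 0.95 places the free dye in a hydrophobic interior, so the conventional interpretation applies. Plot I(384 nm)/I(373 nm) against time at constant temperature, and take the point where it levels off at the value for pyrene in the same alkaline solution without detergent. This marks the loss of detectable micelles, although some intact detergent may remain dissolved below its critical micelle concentration.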